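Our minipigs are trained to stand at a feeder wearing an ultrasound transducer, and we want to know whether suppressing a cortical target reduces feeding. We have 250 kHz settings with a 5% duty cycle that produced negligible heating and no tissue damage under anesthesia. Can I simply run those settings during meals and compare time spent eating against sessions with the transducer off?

You could mistake interrupted meals for neural suppression. Settings that leave tissue intact can still disturb awake animals, possibly through scalp sensation. First give each pig about ten seconds of sonication. If it shakes its head or moves suddenly, lower the intensity and retest until it stays undisturbed. Sheep often need about a third of the anesthetized setting, roughly 5 W/cm² pulse-average in situ, where motor suppression remains detectable. That estimate may not transfer to pigs, so establish their tolerance directly and test the effect against off-target sonication at matching intensity.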